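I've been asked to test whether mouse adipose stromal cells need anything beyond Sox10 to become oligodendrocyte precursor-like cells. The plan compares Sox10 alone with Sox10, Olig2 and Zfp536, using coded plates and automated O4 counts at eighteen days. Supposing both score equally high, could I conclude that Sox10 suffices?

Coding and automation dispose of observer bias. But my whole verdict hangs on a stain transplanted from another cell type, and specificity only covers the alternatives someone has examined. QUMA-1 reports folded RNA in human cells, yet also lights up DNA in malaria parasites.

In rat adipose cells, Sox10 alone brings O4 and proliferation without full conversion. I suspect mouse cells could do likewise, so a tie wouldn't establish sufficiency.

The rat remedy is myelin-associated glycoprotein (MAG), which comes on unusually early and is initially absent, unlike MBP, MOG, CNPase and O1. Even so, conversion takes three to four weeks to show. I'll add vector-only wells, fix at four and six weeks, and see whether the Sox10-only cells are flat and MAG-negative despite their O4. Provided the vector-only cells lack MAG, I'll compare the treatments by small, branched, MAG-positive cells.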